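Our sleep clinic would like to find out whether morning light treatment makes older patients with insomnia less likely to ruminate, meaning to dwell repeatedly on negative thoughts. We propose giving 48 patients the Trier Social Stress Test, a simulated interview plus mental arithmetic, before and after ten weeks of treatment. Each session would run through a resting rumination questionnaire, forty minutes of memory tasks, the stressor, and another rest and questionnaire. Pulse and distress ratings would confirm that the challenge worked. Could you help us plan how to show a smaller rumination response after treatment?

Every post-treatment measurement would also be that patient's second interview. In healthy young high ruminators retested after about six weeks, the share with a reliable rumination increase drops from around 40% to nearly zero, measured from a rest preceding control tasks and real or sham brain stimulation. Their pulse and distress still rise. Whether older patients do likewise at ten weeks is unsettled, but if they do, you would credit light with an effect of repetition.

I would randomise patients to light or a control condition and stress them once, afterwards. If you need both sessions, first pilot them without treatment.

1. Keep your early rating, and make the rests before and after stress identical, at 7 minutes each. Add a rating just before the interview, because a fall during the memory tasks could conceal a later rise.

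2. From each baseline, calculate every patient's reliable change index: (post − pre) / (SD × √(2 × (1 − r))). SD is the baseline standard deviation and r is the questionnaire's reliability. Use the same denominator for both sessions.

3. Count values above 1.96, below −1.96 and in between, separately by session and by high or low habitual rumination. Measurement error alone puts about 2.5% in each tail.

4. Plot the raw scores. Ending below the early baseline does not demonstrate relief, since the fall may precede the interview.

If both sessions produce similar rises, repeated testing is reasonable, with treatment order modelled in any crossover. If scores rise only from the added rating, report both comparisons without calling the induction a failure, and explain that this rating did not follow rest. If the second session alone shows no mean rise and about chance numbers of increases from both baselines, give each patient one exposure and recalculate power for parallel groups.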